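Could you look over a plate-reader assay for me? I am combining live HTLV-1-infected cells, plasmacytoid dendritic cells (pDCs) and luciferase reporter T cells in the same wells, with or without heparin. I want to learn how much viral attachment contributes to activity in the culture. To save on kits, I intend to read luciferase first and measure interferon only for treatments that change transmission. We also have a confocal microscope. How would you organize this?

Measure interferon in every condition, because your shortcut could miss the main effect. With intact infected cells, I would expect heparin to increase pDC contacts and interferon while transmission barely changes. The surface matrix probably protects its virions from competition, and heparin may act as a multivalent link to pDCs.

Split the work into three readouts, using one infected line and matched donors.

1. For sensing, mix about 20,000 pDCs with 20,000 infected cells and collect supernatant at 20–24 hours.
2. For adhesion, image fluorescent infected cells and CD123-stained pDCs at 4–5 hours. Keep density and ratio constant, and divide conjugates by conjugates plus single cells of both types.
3. For transmission, run separate wells of infected cells and reporters.

Include the envelope's receptor-binding domain to demonstrate inhibition, a 0.4 µm transwell to check contact dependence, and a soluble TLR7 agonist with and without heparin. Increased pairing and interferon with a stable agonist response would support adhesion. This expectation has had little testing, so run several heparin doses, including 50 U/mL.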